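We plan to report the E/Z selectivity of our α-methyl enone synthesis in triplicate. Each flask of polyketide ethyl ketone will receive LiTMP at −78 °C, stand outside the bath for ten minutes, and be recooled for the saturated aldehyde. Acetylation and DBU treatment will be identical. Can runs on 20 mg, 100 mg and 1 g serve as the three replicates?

One early step is defined by time alone, so it will differ with scale. Such differences are harmless if later chemistry cancels them, but they persist when they change a mixture whose members react differently.

Your smallest flask will warm fastest and could pass −30 °C while the largest stays cold. Above that point, limited evidence suggests about 3:1 E/Z, possibly because an altered enolate gives different aldol diastereomers. You would be averaging different experiments, and might attribute the scatter to the elimination.

Identical DBU treatment doesn't ensure identical geometry, because the enolization temperature can determine it. Put a probe in each solution, use 2 equivalents of LiTMP for 30 minutes at −78 °C, and replace the time in air with 20 minutes at −50 °C before recooling. Integrate each crude enone's β-vinyl signals, and average only runs with matching temperature histories.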